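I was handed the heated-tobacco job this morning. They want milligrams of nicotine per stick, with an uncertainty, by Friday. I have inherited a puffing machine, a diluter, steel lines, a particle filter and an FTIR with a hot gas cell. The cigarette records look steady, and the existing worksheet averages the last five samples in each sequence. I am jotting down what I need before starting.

The lines and filter sit ahead of the hot cell, so every stick is measured through whatever its predecessors left there. With heated tobacco, that residue can hold back more and more nicotine. The worksheet would then select my worst readings, and the cigarette records wouldn't have warned me.

I need an internal clock, and acetaldehyde will do, since it passes readily through. On clean plumbing, nicotine should peak alongside it. I'll clean everything, change the filter and run ten sticks, plotting yield and nicotine's delay. I'll count from the very first stick and stop before the delay lengthens or the yield sags. I'm pencilling in three or four, although that limit is poorly established and my pilot must decide.

Each yield will be total diluted flow times the integrated mass concentration above background, tail and all, at the same temperature and pressure. My uncertainty will come from several short runs, so I must order filters and allow cleaning time between them. If cleaning brings back a tall, punctual peak, that points to the deposits. I'll also request a pad comparison.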